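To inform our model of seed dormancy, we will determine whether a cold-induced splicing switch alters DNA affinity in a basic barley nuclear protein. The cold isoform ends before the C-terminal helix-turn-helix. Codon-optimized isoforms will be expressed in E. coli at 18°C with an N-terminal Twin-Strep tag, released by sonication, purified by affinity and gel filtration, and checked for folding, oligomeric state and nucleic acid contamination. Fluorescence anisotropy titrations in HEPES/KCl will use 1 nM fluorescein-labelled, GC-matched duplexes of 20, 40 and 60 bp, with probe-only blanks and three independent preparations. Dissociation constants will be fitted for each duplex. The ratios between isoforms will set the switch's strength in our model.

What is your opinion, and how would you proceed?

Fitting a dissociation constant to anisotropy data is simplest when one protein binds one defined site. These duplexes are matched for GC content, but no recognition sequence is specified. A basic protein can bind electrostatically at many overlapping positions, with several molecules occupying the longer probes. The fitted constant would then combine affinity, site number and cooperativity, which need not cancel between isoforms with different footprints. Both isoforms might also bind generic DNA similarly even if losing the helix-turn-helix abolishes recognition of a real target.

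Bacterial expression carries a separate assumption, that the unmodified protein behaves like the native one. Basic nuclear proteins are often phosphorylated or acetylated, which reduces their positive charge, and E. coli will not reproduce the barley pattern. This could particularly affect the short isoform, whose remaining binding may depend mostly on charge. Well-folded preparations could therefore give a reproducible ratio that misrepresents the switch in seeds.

These points limit the claim to apparent affinities of unmodified protein at each probe length. Even that claim, though, requires the constructs to bind as the natural sequences do, and both carry an N-terminal Twin-Strep tag. Would it affect them equally? The long isoform can rely on its helix-turn-helix, while the short one has only the remaining basic surfaces. A tag obstructing one of those could spare the first and weaken the second, inflating or even reversing their difference. This may not happen here, but folding checks and independent preparations would not detect it, nor would showing that the long isoform tolerates the tag. The error would pass directly into the model, and it is cheap to avoid.

The work should proceed with a cleavable tag on both isoforms. Cleave after affinity capture, remove the tag, protease and uncleaved material, and run the planned checks and titrations at 20, 40 and 60 bp. Only the untagged ratios, reported for each length, should set the switch's strength.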